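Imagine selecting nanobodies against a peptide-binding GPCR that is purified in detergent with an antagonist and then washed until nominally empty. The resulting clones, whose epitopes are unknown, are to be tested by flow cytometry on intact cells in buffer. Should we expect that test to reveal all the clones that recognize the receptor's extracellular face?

A stain appears only when a nanobody's combined contacts hold it through washing. If it touches both receptor and drug, removing the drug can leave too little grip. Buffer alone can therefore miss extracellular binders. This happens with the human angiotensin II type 1 receptor and is a risk elsewhere. Why such clones survive selection is unknown.

Because the needed drug can be one never encountered, test no ligand, the exact purification antagonist, two others and the agonist. Maintain ligand throughout, with matched receptor-negative controls. Keep any specific binder, and leave the negatives unassigned.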